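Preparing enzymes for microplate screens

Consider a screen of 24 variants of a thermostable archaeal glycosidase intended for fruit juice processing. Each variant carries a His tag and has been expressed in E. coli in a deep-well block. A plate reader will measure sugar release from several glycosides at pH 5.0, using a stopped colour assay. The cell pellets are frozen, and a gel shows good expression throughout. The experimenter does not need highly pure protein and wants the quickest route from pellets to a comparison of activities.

Most people would heat the neutral lysates, spin out the host proteins and assay the supernatants. However, protein that stays dissolved through heating can still largely precipitate in acid, making a good variant look inactive. The evidence comes from a single reductase and the cause is unknown, so heating remains an option if a pilot passes step 6. Otherwise, use a quick, unheated metal-affinity purification.

1. Calculate the enzyme required as mg = µM × mL × kDa / 1000. For example, 2 mL of reactions containing a 50 kDa enzyme at 1 µM needs 0.1 mg.
2. Lyse the cells for an hour at 37 °C in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF, and clarify.
3. Capture the enzyme on cobalt resin tips and wash with neutral buffer. A little loose cobalt or nickel resin should also work.
4. Elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Eluting straight into acid can reduce recovery. EDTA brings stripped metal with it and is unsuitable if the enzyme needs a chelatable metal. In that case use about 240 mM imidazole, and either desalt or test it against your detection chemistry.
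5. Lower the pH only when assembling the reactions. Measure it in a complete mixture, because the eluate is also a buffer.
6. Before filling the plates, hold an aliquot at the final pH, concentration and temperature for the full assay time. Centrifuge it, compare pellet and supernatant by SDS-PAGE, and confirm that a known substrate is converted.

Run the last step whichever preparation you choose. Gels and protein assays of the neutral stock cannot tell you how much enzyme will remain dissolved in the wells.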